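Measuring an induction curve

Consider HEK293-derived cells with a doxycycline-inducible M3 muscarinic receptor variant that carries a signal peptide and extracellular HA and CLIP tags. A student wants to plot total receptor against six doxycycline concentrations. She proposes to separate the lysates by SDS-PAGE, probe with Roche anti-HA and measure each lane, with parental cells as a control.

Her curve would omit most of the receptor. In this system, Roche anti-HA detects only a weak, faster band and misses the predominant, mature, N-glycosylated form near 110 kDa. She should probe with NEB's anti-SNAP antiserum, which also recognizes CLIP and detects both forms.

Only bands absent from parental cells count. Once a dilution series shows that both respond linearly, the first estimate to try is (mature + immature) / loading signal, with backgrounds subtracted. If either is nonlinear, she should measure binding-competent receptor by radioligand binding instead.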